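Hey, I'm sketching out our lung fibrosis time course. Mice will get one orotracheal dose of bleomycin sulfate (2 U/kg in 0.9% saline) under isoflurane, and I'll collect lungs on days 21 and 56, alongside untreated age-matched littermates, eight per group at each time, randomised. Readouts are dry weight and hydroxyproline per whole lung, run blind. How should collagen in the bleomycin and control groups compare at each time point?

Besides the drug, your treated mice get anaesthesia and liquid in the airways, and neither cancels against untreated littermates. Saline can cause mild, brief inflammation, but to mislead you it would have to deposit a substantial amount of collagen that was still there three weeks later. One small, clean instillation is very unlikely to do that. A saline group would isolate the drug more formally, but I wouldn't expect it to change your answer.

The other difference is what else the injured lung contains. Inflammatory cells and leaked protein add dry mass, so dry weight isn't a collagen measurement, and hydroxyproline per milligram could understate the fibrosis. Your whole-lung readout avoids that, as well as the sampling problem from patchy lesions. Normal growth adds some collagen between the two harvests, which your age-matched controls cover.

At day 21, expect clearly more hydroxyproline in the bleomycin group, roughly 1.3 to 2 times control depending on strain and delivery, with higher dry weight too. That is around the peak of fibrosis after a single dose. Controls should remain about level or rise slightly by day 56.

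By day 56, expect the gap to have narrowed, because single-dose bleomycin fibrosis generally regresses in young adult mice. Hydroxyproline and dry weight should be moving back towards control values and may no longer be distinguishable from them with eight per group. Some residual collagen excess would be unsurprising, especially in older animals, since clearance is variable and can lag behind histological recovery. Compare each bleomycin group with its own controls, and read the change in that gap as the extent of resolution.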